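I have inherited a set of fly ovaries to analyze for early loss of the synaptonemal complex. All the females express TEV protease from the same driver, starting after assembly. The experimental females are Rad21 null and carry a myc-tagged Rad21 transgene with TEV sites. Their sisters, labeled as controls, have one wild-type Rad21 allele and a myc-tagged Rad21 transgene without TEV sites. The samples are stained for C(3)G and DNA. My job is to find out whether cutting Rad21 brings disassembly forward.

I should keep these sisters as the negative controls and run the comparison as planned.

I did pause over a control that combines a transgene, a wild-type allele and an active protease. That combination causes trouble when the transgenic protein enters the structure and is then destroyed there. The remaining normal protein may fail to hold things together, and with cohesin the animals can show around half the full defect. Labs have had mixed results on that point, so anyone using such animals should check them against uninduced siblings.

The transgene in my control females has no TEV sites, however. Neither form of their Rad21 is a substrate, so every subunit they install is safe from the protease. They already provide a baseline with no target destruction, and they share the driver, protease and tag with the experimental group.

My steps are the usual ones.

1. I will confirm the genotypes from the cross records and have the slides coded.
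2. I will inspect early oocytes in both groups for normal C(3)G threads, since a claim about maintenance requires that the complex formed first.
3. I will assign each egg chamber a stage from its size in an equatorial section.
4. Along each ovariole, I will note the first stage with nucleoplasmic C(3)G and only dots on the chromatin. Lingering centromeric patches will not count as intact complex.
5. I will collect about 30 ovarioles per genotype, then decode the slides and check that the controls finish near stage 7, as expected.
6. I will compare the groups with a Mann-Whitney test and report the difference in stages.

If the experimental females lose the complex earlier, I can report that shift as measured. There is no partial cleavage in the sisters to shrink it, and I have no reason to request a different baseline.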